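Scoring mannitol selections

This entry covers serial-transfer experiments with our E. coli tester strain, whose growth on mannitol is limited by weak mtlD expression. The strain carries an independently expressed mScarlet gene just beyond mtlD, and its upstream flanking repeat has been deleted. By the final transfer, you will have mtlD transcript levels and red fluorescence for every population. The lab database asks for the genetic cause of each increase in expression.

1. Keep populations with normal fluorescence under consideration as amplifications. Duplications that need no repeat can outcompete promoter mutations, and they can stop short of mScarlet because it provides no benefit.
2. Isolate several clones with as little unselected growth as possible, because tandem copies are easily lost.
3. Measure mtlD in genomic DNA by qPCR against a distant single-copy locus. This is the decisive step, because it counts the gene under selection. Take ΔCt as target minus reference, and calculate copies as 2^(ancestral ΔCt − clone ΔCt). The formula requires efficiencies near 100%. Include replicate ancestors to establish single-copy scatter.
4. Sequence each clone's promoter, since mutation and amplification can coexist.
5. Divide each clone's fold increase in expression by its copy number. Extra copies with a quotient near one indicate amplification alone, while a clearly larger quotient suggests another mutation.
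6. Enter single-copy clones with unaltered promoters as unassigned, because the cause may lie further upstream or act in trans.
7. Confirm promoter changes by reconstruction and amplification boundaries by junction sequencing, because the earlier steps prove neither.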